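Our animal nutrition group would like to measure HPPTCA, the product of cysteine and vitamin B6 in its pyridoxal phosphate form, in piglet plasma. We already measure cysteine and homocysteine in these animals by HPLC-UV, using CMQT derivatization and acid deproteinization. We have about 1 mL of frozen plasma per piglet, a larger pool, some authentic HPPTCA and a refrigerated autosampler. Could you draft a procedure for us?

The essential change is a five-hour wait at room temperature after you add the acid. Cysteine is fully tagged by that step, but HPPTCA has scarcely begun. Its sulfur is tied up in a ring that acid is thought to open, allowing the remaining CMQT to capture it gradually. Moving extracts straight into your cold autosampler would miss much of the signal while cysteine looked normal.

1. Make standards by adding 1–100 µM HPPTCA to the piglet pool. Protect the stock from light, keep it at 4 °C and discard it after four hours.
2. Combine 50 µL of plasma or standard with 50 µL of 0.2 M phosphate (pH 7.4) and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine. Allow 15 minutes.
3. React with 10 µL of 0.1 M CMQT for five minutes.
4. Acidify with 10 µL of 3 M perchloric acid. **Keep the tubes on the bench for five hours**, still acidic and with the surplus CMQT present.
5. Centrifuge for ten minutes at 12,000 × g and 4 °C. Switch the tray cooling off, since the developed peak should last two days.
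6. Elute from C18 with 0.1 M trichloroacetic acid (pH 1.7) and an eight-minute gradient of 11–40% acetonitrile. At 355 nm, HPPTCA precedes the aminothiols.
7. Plot peak height, less the pool's background, against added concentration. Percentage recovery is 100 × (spiked result − unspiked result) / added concentration.

This schedule rests on one laboratory's work and may differ in pig plasma. Before using individual samples, follow one pooled extract hourly and again a day later, then place all injections on the plateau. Recheck whenever temperature, acidity or CMQT excess changes.

Verify identity too. Cysteine, cystine and pyridoxal phosphate, each run alone, should give nothing at that retention time. Treating plasma ultrafiltrate with sodium hydroxide beforehand should abolish the peak and increase cysteine.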